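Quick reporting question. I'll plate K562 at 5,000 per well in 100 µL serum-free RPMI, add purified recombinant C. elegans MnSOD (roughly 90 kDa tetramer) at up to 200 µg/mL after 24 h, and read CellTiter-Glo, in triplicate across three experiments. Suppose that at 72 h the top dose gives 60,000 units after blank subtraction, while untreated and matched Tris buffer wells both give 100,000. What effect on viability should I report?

CellTiter-Glo measures ATP as a proxy for the number of viable cells, and your readings are already blank-subtracted, so the ratio is 60,000 over 100,000, or 0.60. The Tris wells match the untreated ones, so the buffer isn't contributing.

Could that much added protein stress the cells osmotically? At 200 µg/mL, a 90 kDa tetramer is about 2.2 µM, which adds roughly 0.002 mOsm/L to a medium of around 280. Even allowing generously for counterions, the change is thousands of times too small to matter, so osmotic stress can't explain the drop.

The signal reflects the viable population at the endpoint, so I'd describe it relative to the control and avoid calling it a percentage killed. Normalise within each experiment, then give the mean and standard deviation across the three.

Report that 200 µg/mL MnSOD reduced K562 viability, measured by ATP content, to 60% of the buffer control at 72 hours in serum-free medium, a 40% reduction.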